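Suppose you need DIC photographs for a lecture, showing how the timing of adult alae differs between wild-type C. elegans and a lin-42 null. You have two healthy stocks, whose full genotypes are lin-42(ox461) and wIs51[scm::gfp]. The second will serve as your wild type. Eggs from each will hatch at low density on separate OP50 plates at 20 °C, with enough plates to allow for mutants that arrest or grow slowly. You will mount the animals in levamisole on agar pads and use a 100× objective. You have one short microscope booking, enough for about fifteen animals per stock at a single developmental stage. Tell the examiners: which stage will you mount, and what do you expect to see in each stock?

Wild-type seam cells make adult alae during the final moult, at the end of L4. Loss of lin-42 advances that programme, so alae can appear at the end of L3. Adults of both stocks would therefore have alae, and ordinary L3 larvae of neither would. The useful interval lies between those two moults.

DIC shows local differences in optical path, so I must consider what else could draw lines along a worm. In a late wild-type L4, new adult alae are already visible beneath the old cuticle, which would erase my contrast. I must therefore mount well before that moult. Dauers also have alae, but well-fed, uncrowded plates at 20 °C should yield few, and their thin bodies are distinctive. Muscle striations lie deeper and away from the lateral midline, while cuticle folds are irregular, so neither should pass for fine parallel ridges directly over the seam.

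The control carries wIs51, but this marks seam nuclei, and its fluorescence contributes nothing to DIC. Nothing in the stated genotype should twist the cuticle or change its timing. Levamisole contracts muscle and may wrinkle the surface, but it cannot build alae.

The mutants will grow slowly and unevenly, so equal hours would not mean equal stages. There are enough plates to pass over arrested animals and choose healthy larvae by anatomy. Their precocious alae may be faint or patchy, but fifteen animals should provide a good photograph.

I would mount early to mid L4 larvae, confirming the stage in each by an open vulval lumen and reflexed gonad arms. I expect no alae over the seam in the wIs51 animals, and precocious adult alae, over part or all of the seam, in most lin-42 animals. I am very sure of the wild-type appearance and fairly sure of a clear contrast within one booking, though less sure how continuous the mutant ridges will be.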